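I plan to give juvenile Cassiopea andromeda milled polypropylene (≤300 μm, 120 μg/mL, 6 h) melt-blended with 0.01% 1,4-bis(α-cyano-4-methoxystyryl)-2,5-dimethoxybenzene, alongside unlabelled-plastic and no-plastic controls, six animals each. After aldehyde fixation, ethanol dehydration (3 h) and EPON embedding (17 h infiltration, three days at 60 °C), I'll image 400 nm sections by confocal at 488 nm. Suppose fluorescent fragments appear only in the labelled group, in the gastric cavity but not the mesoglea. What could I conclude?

If I imagine this result misleading me, the likeliest error is calling the mesoglea plastic-free when particles there were simply invisible. Both controls would look fine, since they test for false fluorescence and cannot reveal lost signal.

Working backwards, could a 400 nm section hold too little dye? A loading of 0.01% gives roughly 100,000 molecules per cubic micrometre, ample for confocal detection of micrometre-sized pieces. Could processing have extracted or quenched it? The dye is blended through semicrystalline polypropylene, which ethanol barely swells, although three days in warm resin could draw some from surfaces and the finest debris. But the gastric fragments went through the same processing and sectioning and still fluoresce. They are my internal positive control, so wholesale loss is excluded, and similar fragments in the mesoglea should show too.

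Could I just have missed them? Thin sections sample little of an animal, so rare or very small particles could escape notice. However, fragments tens to hundreds of micrometres across span many sections and are unlikely to cross an intact epithelium in six hours anyway. This limits how broadly I can state the negative without overturning it.

I would conclude that the juveniles took labelled polypropylene into the gastric cavity, that the label survived embedding well enough to locate it, and that there was no detectable passage into the mesoglea after six hours. I would report the area examined and the smallest fragment seen, without extending the claim to finer particles, longer exposures or uptake rates in nature.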